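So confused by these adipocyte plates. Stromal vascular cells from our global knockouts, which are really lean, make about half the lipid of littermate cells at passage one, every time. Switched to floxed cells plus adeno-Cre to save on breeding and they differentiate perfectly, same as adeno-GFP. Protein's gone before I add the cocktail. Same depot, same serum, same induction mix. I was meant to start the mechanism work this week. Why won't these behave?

Both results are probably right: your gene looks dispensable for differentiation itself, and the global knockout cells are already different when you isolate them. I'd consider three explanations, likeliest first.

1. The lean depots yield a smaller fraction of progenitors, so equal cell numbers aren't equivalent. Sorting should remove the difference.
2. The progenitors carry a lasting effect of the lean animal's hormones or metabolism. Cells from pups, taken before fat mass diverges, should do better.
3. The gene acts during commitment, which your floxed cells have already passed. You'd need earlier deletion, such as Pdgfra-Cre, or Prrx1-Cre for inguinal fat.

The quickest test is to sort progenitors from knockouts and littermates (CD45 and CD31 negative, PDGFRα and Sca-1 positive), using at least three mice each. Record their frequency, plate equal numbers alongside unsorted cells, and induce at matched confluence, since slow growth alone reduces differentiation. Measure Pparg, Adipoq and lipid normalised to nuclei around day seven.

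If sorting closes the gap, it's composition. If not, try the pups. A defect there too favours an early requirement, which the conditional cross can test.

Hold off on the differentiation mechanism this week. If the progenitors prove normal, look at food intake and energy expenditure, because the leanness may start outside fat.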